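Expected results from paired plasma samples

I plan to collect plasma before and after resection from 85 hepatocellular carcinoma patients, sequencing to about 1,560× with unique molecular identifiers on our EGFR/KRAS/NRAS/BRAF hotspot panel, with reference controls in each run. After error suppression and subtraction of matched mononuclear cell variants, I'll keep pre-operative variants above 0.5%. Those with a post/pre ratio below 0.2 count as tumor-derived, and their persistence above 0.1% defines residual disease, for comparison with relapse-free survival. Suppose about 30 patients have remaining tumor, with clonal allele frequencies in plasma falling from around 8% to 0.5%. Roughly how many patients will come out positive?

For a tumor with a mutation covered by the panel, your thresholds work. A pre-operative frequency of 8% clears the 0.5% filter, the post/pre ratio is about 0.06, and the remaining 0.5% exceeds the 0.1% cutoff. At 1,560×, that represents roughly eight mutant molecules if the depth is after deduplication, which is usually detectable with error suppression.

Finding all 30 patients, however, requires their tumors to carry mutations in these four genes, and hepatocellular carcinomas rarely do. Their common mutations are in the TERT promoter, TP53 and CTNNB1. EGFR, KRAS, NRAS and BRAF hotspots suit lung and colorectal cancers, but together occur in only roughly 2–5% of hepatocellular carcinomas. Perhaps two to four of your 85 patients would have a trackable variant, and only about a third of those would have remaining tumor. Everyone else would score negative however much tumor DNA was circulating. The reference controls would still pass, and deeper sequencing would not help.

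That leaves too few positives for a meaningful comparison with relapse-free survival. Before collecting samples, switch to a panel covering the TERT promoter, TP53, CTNNB1, AXIN1 and ARID1A, or sequence each resected tumor and track its own variants.

With the present panel, expect about one positive patient, plausibly zero to three, with nearly all of the 30 residual tumors missed.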